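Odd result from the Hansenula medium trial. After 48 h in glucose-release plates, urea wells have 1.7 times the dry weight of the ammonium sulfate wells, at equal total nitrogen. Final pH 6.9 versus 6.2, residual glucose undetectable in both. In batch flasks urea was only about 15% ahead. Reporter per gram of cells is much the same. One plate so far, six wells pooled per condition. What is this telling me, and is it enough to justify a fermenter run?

Most likely the urea wells received more glucose, and I'd do one more plate before booking a fermenter. With glucose exhausted in both, biomass reflects supply multiplied by yield, and a 70% yield gain from the nitrogen source alone is hard to believe. Your flasks suggest a modest benefit, while the unchanged reporter per gram gives no sign of better expression.

I'd consider these causes, in order:

1. Release differed between the media. In standard FeedPlates, ammonium above about 20 mM roughly halves measurable glucose delivery and urea doesn't, which could explain your whole gap and wouldn't carry over to a pumped feed. The swap can also shift release through pH and osmolality. Check your plate type, since one high-release formulation is almost unaffected by all three. Measure release in each medium and compare yields per gram delivered.
2. The ammonium cultures had a lower yield. However, pH 6.2 is comfortable for Hansenula, and urea's carbon leaves as CO2, so I'd expect this to explain only part of the gap. Check any saved supernatant for ethanol and acetate.
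3. The dry weights are off. Pooling leaves one measurement per condition, and small pellets are sensitive to weighing error and salts precipitating at higher pH. Wash them, include medium blanks and cross-check against OD.

The quickest check is to divide the biomass formed by the nominal glucose release. About 0.4 to 0.5 g/g is normal, so a urea figure well above that points to extra sugar or a weighing problem, while an ammonium figure well below it suggests reduced release or poor yield.

For the repeat, use three independent precultures with separate pools, stronger buffering and matched osmolality, though that won't remove an ammonium effect. Include cell-free wells of both media at pH 6.2 and 6.9, and assay glucose at 6, 24 and 48 h. Sterile urea medium won't reproduce the ammonia that cells may liberate, so spike some of those wells with ammonium at the level found in your supernatants.

If urea still wins per gram of glucose delivered, run a pair of fermenters with identical feeds and pH control. If the advantage disappears, stay with ammonium sulfate unless lower base consumption makes urea attractive anyway.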